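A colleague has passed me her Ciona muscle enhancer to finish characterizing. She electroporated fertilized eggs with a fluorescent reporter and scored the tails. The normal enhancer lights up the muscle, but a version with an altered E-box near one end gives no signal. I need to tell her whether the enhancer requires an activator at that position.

Most people would try a second substitution, but both could leave a damaged complex that disables everything else. I will compare two spacing-preserving substitutions and the wild type with truncations removing the E-box's whole neighborhood. Shared loss supports activation. If a truncation still works, I will invert 50–80 bp around the site, with and without the mutation. Expression from both supports disruption, though this test has little precedent. Before dismissing an activator, especially without rescue, I will mutate neighbors alone and with the substitution, since increased expression would suggest that truncation also removed a repressor.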